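You might glance at a gel and decide that a shortened APC protein no longer helps tag β-catenin for destruction. But with fully active kinases, tagging is extensive even without APC, leaving little headroom for a partly active version to show itself. Restrain one kinase and its contribution appears.

You might equally dismiss a compound because it fails to dim a reporter of bacterial secretion. It could be cutting secretion by a third or more, but the reporter probably needs a much heavier block. Each readout is nearly flat across the range we care about.

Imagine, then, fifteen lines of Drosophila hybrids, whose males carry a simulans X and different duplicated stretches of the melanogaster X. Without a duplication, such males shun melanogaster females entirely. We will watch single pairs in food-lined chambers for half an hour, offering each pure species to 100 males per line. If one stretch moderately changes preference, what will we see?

Again we are looking for a moderate effect at the far end of a scale, where the reading barely follows its cause. The stretch is our shortened protein or modest inhibitor, and rejection is our unresponsive readout. Expect essentially no courtship of melanogaster females in any line, probably because one segment cannot cancel all their deterrent cues. We would go home believing that none of the fifteen matters.

To see the shift, use F1 hybrid females, which are disfavoured without being always refused. Send half of each line's males to them and half to simulans females. Expect duplication carriers to court much less than duplication-free males, and therefore compare the two targets inside each line. Use Fisher's exact test with Holm correction, and follow up lines that court F1 females more often than simulans females.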